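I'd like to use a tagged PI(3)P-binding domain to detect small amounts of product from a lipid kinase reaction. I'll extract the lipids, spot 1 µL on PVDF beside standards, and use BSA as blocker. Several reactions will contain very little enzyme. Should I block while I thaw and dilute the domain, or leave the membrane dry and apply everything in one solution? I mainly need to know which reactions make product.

Those schedules differ in whether a coating gets to your target before the detector does. Detection needs an exposed site, so a routine treatment can make something disappear from view without removing it. In brain tissue, ordinary fixation does this to neuronal nitric oxide synthase, probably by masking the places where antibodies attach.

Your exposed site is the PI(3)P head group, which the much larger BSA may cover if given a head start. That mechanism hasn't been demonstrated, but pre-blocking can weaken phosphoinositide spots. Your low-enzyme reactions could then look inactive although they made product.

Take the second route, so that the domain can compete for lipid while BSA coats the membrane. Let the spots dry for 30–60 minutes. Meanwhile, make fresh 3% BSA in PBS with 0.1% Tween 20 and add the domain at 1–5 µg/mL. Put the dry membrane straight into that solution and rock for 1.5 hours at room temperature, or overnight at 4°C, before washing.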